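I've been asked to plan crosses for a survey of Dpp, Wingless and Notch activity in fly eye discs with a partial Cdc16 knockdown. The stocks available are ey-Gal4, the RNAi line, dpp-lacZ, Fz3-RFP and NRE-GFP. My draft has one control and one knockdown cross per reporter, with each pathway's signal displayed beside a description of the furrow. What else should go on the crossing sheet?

I need larvae with no reporter at all. Adding dpp-lacZ turns this knockdown's poorly progressing furrow into an absent one, although controls carrying it still form theirs. My draft would have me describing an initiation block that the RNAi alone doesn't cause.

Why would a reporter do that? Its extra dpp regulatory DNA might dilute Dpp's activation of its own gene, but that is only a proposal, and the insertion site or background could be responsible. My crosses are the same whichever is true.

I'll introduce each reporter from a heterozygous parent, giving knockdown siblings with and without it. They'll share one temperature, at which the defect can still get worse. I'll compare furrow presence and the fraction of the eye field stained by Elav. Any consistent gap points to the reporter or something travelling with it. Fz3-RFP and NRE-GFP get this check too, since dpp-lacZ's behavior neither convicts nor clears them.

First on the sheet goes the plain knockdown, stained for Elav to define the defect and for phospho-Mad to read Dpp activity.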